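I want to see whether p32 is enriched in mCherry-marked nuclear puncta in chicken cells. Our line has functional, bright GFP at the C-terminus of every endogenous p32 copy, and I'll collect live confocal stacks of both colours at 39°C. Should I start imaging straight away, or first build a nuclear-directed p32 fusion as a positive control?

You may end up reporting that something is missing from a dense assembly, and detection can fail when packing hides the part being recognised. Aggregated lipid-anchored proteins, for example, can seem unanchored in detergent extractions, probably because their lipid is buried. Similarly, a p32 antibody can stain mitochondria yet miss puncta, which is why negative immunostaining needs testing on a fluorescent fusion that reaches them.

That problem needs a probe which must get in and bind. Your p32 carries its own fluorophore, so there is neither an antibody to exclude nor an epitope to cover.

Start imaging. Locate puncta by mCherry, subtract background, and compare their GFP intensity with nearby nucleoplasm. If the two match, report no detectable enrichment.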